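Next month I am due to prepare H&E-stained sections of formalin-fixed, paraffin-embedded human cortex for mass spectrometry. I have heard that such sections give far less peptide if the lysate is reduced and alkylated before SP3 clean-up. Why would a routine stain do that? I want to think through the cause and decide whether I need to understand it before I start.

I can take the loss itself as real, and it reaches up to 80% relative to unstained tissue. Nuclear staining alone does not produce it, which makes eosin the probable culprit.

How it happens is less settled. Eosin might react with iodoacetamide and modify the proteins so that they digest badly. Alternatively, stained protein might bind poorly to the beads, or digest off them poorly, when handled in that order.

Would I act differently under either account? I would not. Binding and washing before reduction and alkylation returns the yield to roughly the unstained level either way. That also means a good recovery will not tell me which account is right.

To see the benefit, I need to assay peptide from equal amounts of tissue, since equal injections give similar protein counts regardless.

I will wash the proteins on the beads, move them into digestion buffer, and start with 10 mM DTT (45 minutes, 50 °C) and then 20 mM iodoacetamide (45 minutes, 22 °C, dark) before adding trypsin.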